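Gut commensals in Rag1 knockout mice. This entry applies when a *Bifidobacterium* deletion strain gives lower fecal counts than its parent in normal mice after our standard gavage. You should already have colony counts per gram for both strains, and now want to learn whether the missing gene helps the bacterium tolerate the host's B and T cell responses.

1. Pilot both strains in knockouts at the standard dose and at least one tenfold lower dose, because permissive hosts may let poor colonizers catch up. Evidence for this is limited, so establish doses for your organism.
2. Confirm any separation in fresh mice, including a complemented strain, at a dose where the parent colonizes reliably. A persisting defect shows a role independent of adaptive immunity.
3. Report every dose. A match at just one cannot establish immune evasion, since a smaller inoculum could reverse the conclusion.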